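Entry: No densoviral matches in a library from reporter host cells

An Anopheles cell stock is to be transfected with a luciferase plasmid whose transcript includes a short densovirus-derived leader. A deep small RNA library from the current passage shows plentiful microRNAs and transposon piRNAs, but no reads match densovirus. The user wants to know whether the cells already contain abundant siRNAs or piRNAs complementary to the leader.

Align the reads to the exact reporter transcript and count antisense matches in the 18–23 nt and 24–32 nt ranges, allowing a few mismatches. Confirm that size selection and trimming retained both classes, as the host microRNAs and piRNAs here indicate. If the leader still has no matches, accept the result and proceed with the transfection and its normal controls.

An empty viral profile misleads when it is used to call cells uninfected. Mosquito stocks can carry densovirus while making essentially no small RNAs from it, so that claim requires PCR or RT-PCR on the stock itself. Here, however, the question concerns the small RNAs themselves, and those are what the library measures. An infection that produced none would leave the answer unchanged, so no direct virus test is needed to answer it.

Record "no small RNAs complementary to the leader detected," together with the passage and read depth. Apply the finding to this stock alone, since other stocks of the line may differ, and make no claim about infection.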